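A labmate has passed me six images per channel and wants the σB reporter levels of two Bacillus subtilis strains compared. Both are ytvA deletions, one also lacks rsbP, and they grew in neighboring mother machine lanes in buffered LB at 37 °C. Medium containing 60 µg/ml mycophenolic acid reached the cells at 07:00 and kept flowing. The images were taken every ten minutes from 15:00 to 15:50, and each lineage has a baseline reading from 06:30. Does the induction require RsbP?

Images like these record reporter protein that has been made and has matured since σB became active, so their brightness depends on how long the stress has had to work. Under mycophenolic acid the rise is slow, passing its midpoint at around three hours. A short series taken just after the drug arrives can therefore leave both strains looking uninduced and hide any requirement for RsbP.

Does that apply here? The drug arrived at 07:00 and the first image is from 15:00, which makes eight hours of continuous exposure. That is well beyond the slow rise, and the response to this dose is sustained. I have no reason to ask for a longer run or to correct for timing.

I will do the usual comparison. For every lineage, I will average the six frames and subtract the morning baseline, then plot the two strains' distributions with the usual glance at the traces and cell shapes. Clear induction in the parent that disappears in the deletion will support a requirement for RsbP.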